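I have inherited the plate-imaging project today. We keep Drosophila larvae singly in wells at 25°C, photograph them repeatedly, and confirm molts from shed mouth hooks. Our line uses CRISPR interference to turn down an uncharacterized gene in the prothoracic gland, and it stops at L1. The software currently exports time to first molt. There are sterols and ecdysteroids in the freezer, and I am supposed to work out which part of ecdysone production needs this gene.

That export is the first thing I must change. CRISPR interference generally leaves some expression, and a pathway running weakly throughout can make enough hormone from added cholesterol or 7-dehydrocholesterol to get most larvae into L2. Timing that molt precisely could still send me wrongly toward cholesterol supply. I need each well's furthest stage.

I'll give knockdown and control animals vehicle, cholesterol, 7-dehydrocholesterol, ecdysone or 20-hydroxyecdysone on replicate plates, adding 5β-ketodiol and 5β-ketotriol if we can get them. An npc1a knockdown will show me what correcting a real supply problem looks like. I'll start cholesterol at 40 µg per ml of food.

On day 5, before controls pupariate, I'll tally L1, L2 and L3 and note body size. The cholesterol wells stay under the camera so I can see whether development finishes. From the L3 fractions, I'll compute (precursor − vehicle)/(ecdysone − vehicle). If ecdysone itself gives few L3, I have to sort that out first. Near one means full rescue, but with no validated threshold I'll judge differences against the scatter between plates.

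Essentially normal development on cholesterol would point me to uptake or trafficking. A leap from poor to full rescue would put the last limiting step between those two compounds, without clearing earlier steps. Improvement that builds along the series would suggest many weakened enzymes, perhaps through a shared regulator. If the late intermediates never arrive and only the hormones work fully, I can't tell that apart from a block after 7-dehydrocholesterol.

These readings rest on few knockdowns, and dose, uptake or stability could shape a gradient. I'll therefore measure nvd, spok, sro, phm, dib and sad in dissected ring glands, since a small gland alone lowers whole-body values. Our construct is Gal4-driven, so temperature-sensitive Gal80 can postpone repression until L2 and give me L3 glands. I won't count raised npc1a or higher titers on cholesterol as proof of faulty transport, because reduced enzyme expression produces both too.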